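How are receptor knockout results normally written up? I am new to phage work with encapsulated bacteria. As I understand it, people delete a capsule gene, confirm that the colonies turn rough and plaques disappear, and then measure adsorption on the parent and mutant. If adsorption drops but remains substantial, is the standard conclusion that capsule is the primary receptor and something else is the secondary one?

Capsule mutants that look alike on a plate can carry very different leftovers. Some, even those lacking the initiating transferase WcaJ, keep very large polysaccharide and bind the majority of phage given an hour. Others are just as rough and resistant but stay near background. Your apparent secondary receptor could therefore depend on which gene you happened to delete.

Put two or more different mutants beside the parent. Prepare polysaccharide from the same number of cells, resolve it by 12% SDS-PAGE, and stain with alcian blue. Then titre free phage at 10 and 60 minutes, using equal cell densities and time-matched cell-free controls. An early sample alone misses slow binding, although the parent's assay must end before progeny are released.

Uptake that builds only in mutants with large polymer makes that material the leading suspect. Uptake without it justifies testing another receptor. Experience is mixed across laboratories, so see whether the pattern holds for your host. If you cannot run the gel, write that adsorption was reduced and residual capsular material was not excluded.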